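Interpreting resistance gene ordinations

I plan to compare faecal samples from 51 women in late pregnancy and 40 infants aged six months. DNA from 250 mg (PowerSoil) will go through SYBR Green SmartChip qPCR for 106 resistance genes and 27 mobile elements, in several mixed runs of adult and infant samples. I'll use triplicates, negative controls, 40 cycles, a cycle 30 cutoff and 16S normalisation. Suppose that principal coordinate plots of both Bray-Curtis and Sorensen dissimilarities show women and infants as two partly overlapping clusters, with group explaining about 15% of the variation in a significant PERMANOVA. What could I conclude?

Differences between chips can shift Ct values and make samples run together look alike. To create these clusters, though, run would have to track age group. Your runs mix women and infants, so provided the mix is reasonably balanced, run effects should mostly add scatter.

What cancels less neatly is the bacterial DNA itself. The same 250 mg of infant and adult stool can give different yields, and their communities differ in 16S copies per genome. Normalisation corrects for template amount, but it neither gives copies per cell nor restores genes lost beyond cycle 30. Copy number could shift Bray-Curtis, but cannot by itself explain separation in Sorensen, which uses only presence. Dropout could affect both, but would need to be substantial to move Bray-Curtis, which is driven by abundant genes. Agreement between the two therefore makes either artefact an unlikely sole cause. Your existing 16S Ct values will show whether there is a gap of several cycles worth worrying about.

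PERMANOVA also responds to unequal spread, and infants may well vary more than adults. With fairly similar group sizes, visibly displaced clusters and 15% of variation explained, spread alone is an unlikely explanation, although I would report a dispersion test alongside it.

You could conclude that women in late pregnancy and six-month-old infants have moderately different profiles of the assayed resistance genes and mobile elements, both in which are detected and in their abundance relative to 16S. The groups overlap, and about 85% of the variation lies within them. Different gut communities at different ages are the likeliest reason. The ordination does not tell you which group carries more resistance, whether genes pass from mother to infant, or whether they confer resistant phenotypes. I would next identify which genes drive the separation.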